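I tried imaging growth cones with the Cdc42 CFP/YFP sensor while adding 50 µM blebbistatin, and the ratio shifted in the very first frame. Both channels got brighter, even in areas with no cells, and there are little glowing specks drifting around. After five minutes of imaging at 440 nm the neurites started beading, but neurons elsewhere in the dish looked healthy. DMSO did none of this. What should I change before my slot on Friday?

Switch to para-aminoblebbistatin or para-nitroblebbistatin, which are much less fluorescent and phototoxic. Ordinary blebbistatin fluoresces under blue light, precipitates at 50 µM and becomes toxic when illuminated, explaining your background, specks and local beading. Those ratios aren't usable.

I'd choose para-aminoblebbistatin for its solubility, starting around 20 to 25 µM in warm medium. Before Friday, or at the start of your slot, add it to a cell-free dish and check both channels, then confirm that neurons tolerate your full imaging sequence.

If neither arrives in time, 10 µM Y-27632 is compatible with CFP/YFP, although it inhibits ROCK and so affects more than myosin II. Just lowering the blebbistatin dose may clear the specks, but won't make 440 nm imaging safe.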